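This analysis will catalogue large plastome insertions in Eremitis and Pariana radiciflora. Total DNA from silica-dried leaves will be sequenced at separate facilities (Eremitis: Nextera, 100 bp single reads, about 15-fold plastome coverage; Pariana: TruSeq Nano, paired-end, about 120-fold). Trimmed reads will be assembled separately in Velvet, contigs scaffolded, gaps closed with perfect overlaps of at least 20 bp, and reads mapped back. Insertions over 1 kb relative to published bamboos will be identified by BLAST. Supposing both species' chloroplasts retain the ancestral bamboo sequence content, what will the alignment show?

An insertion would appear as a stretch of over 1 kb that interrupts an otherwise continuous match to the published bamboo plastomes. Since total DNA also contains mitochondrial sequence, some of it plastid-derived, could the assembler splice in a mitochondrial segment and create one?

In leaf DNA, mitochondrial coverage is usually several-fold to tens of times lower than plastid coverage. Taking a tenth as a rough figure gives 1- to 2-fold in Eremitis, too thin to assemble readily into kilobase contigs, and about 12-fold in Pariana, conspicuous against 120-fold flanks. A false insertion would also need two wrong joins, each displacing the more abundant true plastid sequence. Mapping the reads back would expose such joins through a sharp fall in depth, plastid reads that stop matching at the junctions and, in Pariana, pairs that bridge the supposed insert. A mitochondrial misjoin is therefore very unlikely to survive in either assembly, let alone at the same position in two independent ones. The thinner Eremitis data may leave a few short gaps or uncertain bases, but these will not resemble a kilobase of added sequence.

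If both species retain the ancestral content, both assemblies will align along essentially their whole length to the published bamboos, across both single-copy regions and the inverted repeat. They will show scattered substitutions and small indels, mostly in noncoding regions, and no insertions over 1 kb.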